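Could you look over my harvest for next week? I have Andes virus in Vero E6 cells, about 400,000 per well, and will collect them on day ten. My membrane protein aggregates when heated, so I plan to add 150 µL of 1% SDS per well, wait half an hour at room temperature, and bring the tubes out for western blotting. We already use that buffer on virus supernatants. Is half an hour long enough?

Keep those tubes in containment, and expect them to be infectious. SDS can work on free hantavirus yet fail on infected cells. Try 0.5% NP-40 for 30 minutes instead, without substituting Triton. Although gentler, it can leave no detectable virus, but the evidence is thin, so check your full buffer at 150 µL on your densest infected wells. Dilute and ultrafilter twice at 100 kDa, culture the retentate for nine days or longer, and test the medium by immunostained plaque assay. Saline-treated infected cells and spiked, processed uninfected lysate must both yield virus. Seek release approval only if no treated well does.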